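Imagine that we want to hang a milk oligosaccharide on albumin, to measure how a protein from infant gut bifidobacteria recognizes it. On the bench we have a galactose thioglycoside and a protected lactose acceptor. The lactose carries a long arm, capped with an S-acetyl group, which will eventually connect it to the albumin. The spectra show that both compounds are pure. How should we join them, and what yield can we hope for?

The yield of a thioglycoside coupling depends on everything the promoter can react with, and our two partners both contain sulfur. That distant thioester looks harmless, but a dissolved reagent can reach it easily. Mix everything in the customary way, add promoter, and you may isolate next to nothing.

So we let the donor use up the promoter in private. Take the dried donor in dichloromethane, with sieves, to −78 °C. Add three equivalents of silver triflate, wait five minutes, and add one equivalent of p-toluenesulfenyl chloride. Add no extra, because leftovers would threaten the acceptor. Watch the color vanish, and see by TLC that the donor has gone. Only then does the lactose go in, at 0.9 equivalent. Warm to −20 °C over an hour, and quench with diisopropylethylamine when coupling is complete.

That change of order can deliver about 70%. Now, the evidence is narrow, and attack at the thioester is only the likely explanation. Run a small trial, and check for the right mass and the S-acetyl singlet near 2.3 ppm.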